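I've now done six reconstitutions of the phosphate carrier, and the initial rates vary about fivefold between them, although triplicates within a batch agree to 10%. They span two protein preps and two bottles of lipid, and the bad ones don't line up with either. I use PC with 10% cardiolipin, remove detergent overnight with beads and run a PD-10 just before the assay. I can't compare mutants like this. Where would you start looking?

I'd start with detergent removal. Your tight triplicates point to the reconstitution, and a single overnight bead step varies with bead wetness, mixing and the detergent carried in with the protein. Leftover detergent lets internal phosphate escape, which lowers exchange, while overly fast removal can aggregate the carrier. Keep total detergent constant, weigh washed, drained beads that have never dried out, and use about 30 mg per mg of detergent, split over three or four timed additions at a fixed temperature.

Next I'd look at the PD-10. Vesicle recovery varies with the cut, and any external phosphate carried through dilutes your label. With 20 mM inside, just 1% carryover adds 0.2 mM outside, which can rival what you add. Load 1 ml or less, collect only the early turbid fraction, use osmotically matched buffer and fix the delay before assaying.

The third suspect is incorporation, especially if you normalise to protein added. Spin the protein hard just before use, make sure the lipid is fully dispersed, and quantify carrier in the final vesicles on a gel against standards, ideally after flotation.

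To separate these, make three reconstitutions on one day from the same protein and lipid, and split each between two columns. Differences within pairs implicate the column, and differences between pairs implicate reconstitution. If all agree, look at daily variables such as thawing, temperature and pH. Run full time courses, too. A similar plateau reached more slowly suggests less active carrier, whereas a lower plateau suggests leakage, vesicle loss or carryover. Retesting after an hour helps expose leaks, and a fluorescent lipid tracer reports recovery. Make sure your earliest points really are linear, since this carrier is fast.

For the mutants, reconstitute wild type alongside every set from one lipid and detergent master mix. Express rates per incorporated protein as a percentage of that day's wild type, over at least three independent reconstitutions. That lets you compare them even if some variation remains.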